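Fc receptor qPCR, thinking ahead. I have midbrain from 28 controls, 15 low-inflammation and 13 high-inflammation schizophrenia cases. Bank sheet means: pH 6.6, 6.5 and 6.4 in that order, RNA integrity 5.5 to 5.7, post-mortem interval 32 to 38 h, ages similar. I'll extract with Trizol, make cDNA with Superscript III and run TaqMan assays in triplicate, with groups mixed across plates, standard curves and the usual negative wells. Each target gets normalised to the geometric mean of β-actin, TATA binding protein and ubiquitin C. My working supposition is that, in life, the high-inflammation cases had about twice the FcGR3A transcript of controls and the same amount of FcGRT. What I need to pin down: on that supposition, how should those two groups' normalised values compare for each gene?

Let's follow a transcript from the donor's last hours. Its cell may experience hypoxia and acidosis while still able to change gene expression. The high-inflammation group's pH is 0.2 units lower, so a harder terminal course could shift our targets or references. However, that gap is modest, and erasing a doubling would require a twofold shift of target relative to references. Averaging three references with different functions also softens any one gene's response.

After death, energy runs out and transcription largely stops. Our transcript then spends a day and a half in intact, mostly cooled tissue, where it slowly fragments, until freezing halts that and Trizol later inactivates the nucleases. Could one group lose more? Mean intervals differ by at most six hours, and RNA integrity by only 0.2. Short TaqMan amplicons tolerate this moderate fragmentation, and shared losses largely cancel on normalisation. Even if a target decays faster than the references, it should do so similarly in both groups.

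We should therefore expect normalised FcGR3A to be about twice as high in the high-inflammation cases as in controls, or roughly one cycle earlier after reference correction, and FcGRT to be about equal. Checking reference stability and including pH as a covariate is sensible, but nothing on the bank sheet gives us reason to predict a different result.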